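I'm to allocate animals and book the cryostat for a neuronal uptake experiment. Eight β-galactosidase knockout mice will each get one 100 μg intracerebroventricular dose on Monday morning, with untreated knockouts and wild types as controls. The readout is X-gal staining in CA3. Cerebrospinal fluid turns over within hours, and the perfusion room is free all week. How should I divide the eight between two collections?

Background staining is the obvious concern, but the untreated knockouts will show me how much there is.

What bothers me more is that my only clue to timing describes a fast step upstream of the thing I'm scoring. If I let that set the deadline, anything still on its way will be recorded as absent. People testing enzymes that burst bacteria meet this when a sluggish variant leaves the suspension cloudy throughout a short run, although it would clear it in a few hours.

For me, fluid turnover would suggest Monday afternoon and Tuesday morning. Both groups would show mainly perivascular staining, and I'd spend eight mice concluding that the enzyme misses neurons. More replicates would only make me surer of the wrong answer.

Hippocampal neurons become positive between 24 and 48 hours after this dose. Slow movement through tissue might explain it, but that is untested. So I'll collect four mice on Wednesday at 48 hours and four on Friday at 96, booking the cryostat to follow each. Friday is insurance against slower arrival, since the peak isn't known. With the nine-day half-life seen in fibroblasts, about 73% of internalized activity would remain. I'll score CA3 and vessels separately, and if Wednesday shows only vessels, I'll wait for Friday's sections before judging delivery.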